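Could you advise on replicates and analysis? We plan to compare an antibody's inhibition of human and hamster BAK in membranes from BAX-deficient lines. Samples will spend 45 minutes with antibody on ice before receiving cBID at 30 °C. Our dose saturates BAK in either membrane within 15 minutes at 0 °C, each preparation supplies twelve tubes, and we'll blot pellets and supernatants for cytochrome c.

Most people would first ask whether BAX could bypass the block, but your lines have none.

Less obviously, two species share one binding step, and a common condition can disadvantage whichever needs something different. With blocking antibodies, a slowly bound version of the target can leave the ice largely unoccupied, then activate irreversibly and appear resistant. This requires binding to be unfinished when the activator arrives. Yours is complete in both species, in the cold, with half an hour to spare.

Keep the ice incubation. Begin with three independent preparations per species, each tested with and without antibody and with and without cBID. Triplicates will use your twelve tubes. Express release as supernatant signal over the total, average the triplicates, and subtract the matching unstimulated value. Then compare inhibition between species, treating each preparation as one replicate.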